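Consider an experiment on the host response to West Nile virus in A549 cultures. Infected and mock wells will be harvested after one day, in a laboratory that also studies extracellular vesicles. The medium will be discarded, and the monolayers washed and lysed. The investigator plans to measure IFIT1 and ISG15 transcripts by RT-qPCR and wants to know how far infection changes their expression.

The right preparation depends on what the RNA is meant to represent. When vesicles are precipitated from infected A549 medium, viral RNA comes down with them and can be mistaken for their cargo. That situation calls for heating the medium with RNase A before precipitation and testing the pellet for viral RNA.

Here the sample is the washed monolayer. No vesicles are precipitated, and no RNA is attributed to them. Viral RNA is an expected constituent of infected cells, and specific primers distinguish the host transcripts from it. Ordinary extraction is therefore appropriate, and it proceeds as follows.

1. Prepare at least three independent infected cultures with matching mocks, and harvest them at the same time under the required containment.
2. Remove the medium into the approved waste stream and wash the cells gently with phosphate-buffered saline.
3. Lyse the cells in the wells with a guanidinium-based reagent, which inactivates ribonucleases. Follow the facility's validated inactivation procedure before moving lysates out of containment.
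4. Purify total RNA, treat it with DNase, and check its concentration and integrity.
5. Reverse-transcribe equal amounts from each sample. Include reactions without reverse transcriptase to reveal residual genomic DNA.
6. Amplify IFIT1, ISG15 and two reference transcripts that are stable under these conditions. Include no-template controls and confirm that the primer efficiencies are close to 100%.
7. Subtract the mean reference Ct from each target Ct to obtain ΔCt. Subtract the mean mock ΔCt from each infected ΔCt to obtain ΔΔCt, and calculate the fold change as 2 raised to the power of −ΔΔCt.

Normalising to host references accounts for differences in the amount of host RNA entering each reaction. The investigator should extract the washed cells in the usual way and report the fold changes as changes in cellular gene expression.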